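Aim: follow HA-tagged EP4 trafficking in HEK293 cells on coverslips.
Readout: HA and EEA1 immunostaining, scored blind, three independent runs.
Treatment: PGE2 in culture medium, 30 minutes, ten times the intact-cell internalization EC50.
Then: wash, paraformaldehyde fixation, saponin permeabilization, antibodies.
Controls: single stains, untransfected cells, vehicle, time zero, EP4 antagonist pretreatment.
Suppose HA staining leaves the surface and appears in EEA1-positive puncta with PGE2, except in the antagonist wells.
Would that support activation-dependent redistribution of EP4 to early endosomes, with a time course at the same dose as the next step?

Loss of surface HA together with its appearance in EEA1-positive puncta is what receptor delivery to early endosomes should look like, so the issue is whether something else could produce the same pattern. Constitutive uptake or a pre-existing intracellular pool of overexpressed receptor would also appear in the vehicle or time-zero samples. Single stains address bleed-through, untransfected cells address nonspecific HA staining, and blind scoring across three runs limits both observer bias and the influence of one unusual transfection.

PGE2 can activate other prostanoid receptors, but the tag identifies the protein that moves, and blockade by an EP4 antagonist ties that movement to EP4 activation. Ten times the EC50 is a reasonable dose for a near-maximal response, particularly since that EC50 describes internalization in intact cells and needs no extrapolation from membrane binding. Loss of ligand in the medium might explain a negative result, but would not create the positive one described.

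Staining after permeabilization shows total receptor, so it does not prove that each molecule in a punctum began at the surface. The proposed claim is only redistribution, however, and that is what the images would show. A single thirty-minute sample also leaves open how quickly the receptor arrives and whether it later leaves the EEA1 compartment. Those are the questions a time course addresses, and keeping the dose unchanged makes it directly comparable with this experiment.

Yes, that result would support activation-dependent redistribution of tagged EP4 to early endosomes in these cells. Go on to the time course at the same dose.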